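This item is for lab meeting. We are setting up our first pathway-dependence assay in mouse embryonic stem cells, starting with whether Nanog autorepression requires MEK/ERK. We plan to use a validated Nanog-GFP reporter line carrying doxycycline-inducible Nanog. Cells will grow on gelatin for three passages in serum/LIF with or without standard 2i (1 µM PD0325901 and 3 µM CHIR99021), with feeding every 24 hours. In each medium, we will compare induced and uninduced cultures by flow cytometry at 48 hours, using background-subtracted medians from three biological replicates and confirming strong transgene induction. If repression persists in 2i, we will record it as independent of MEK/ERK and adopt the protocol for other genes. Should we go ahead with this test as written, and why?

Let's ask what else could give us repression in 2i, since that is the result we would record as independence.

Nanog expression is higher and more uniform in 2i, but we compare induced with uninduced cells within each medium, so the baseline shift is accounted for. The reporter is validated and we confirm induction. GFP persistence could blunt a decrease, but it would not create one, and the serum/LIF arm will show whether 48 hours is enough.

CHIR99021 is a complication because it inhibits GSK3. If repression disappeared, we couldn't say which drug was responsible. If it persisted with ERK off, though, we could still say that ERK activity is unnecessary in that medium.

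But would we know that ERK was off? Nothing in the plan measures it. PD0325901 is potent and 1 µM is customary, yet that doesn't establish that our stock works in our cultures. Serum and LIF keep stimulating the pathway, and inhibiting MEK relieves negative feedback upstream, so there is a risk of activity recovering between daily feeds. Compact colonies and brighter GFP wouldn't settle this, since CHIR99021 can contribute to both. Failed inhibition would give exactly the result we plan to call independence, and we would then carry that mistake over to other genes.

So we should go ahead with one addition, a blot for phospho-ERK and total ERK in parallel wells from both media, with and without doxycycline. We should sample just before the feed at 24 hours and at the 48-hour harvest, when inhibition is likely to be weakest.

We can be fairly confident that the inhibitor will work, and moderately confident that repression will persist. We should record it as not requiring MEK/ERK under these conditions, and adopt the protocol, only if phospho-ERK is clearly detectable in serum/LIF and stays strongly suppressed in 2i.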